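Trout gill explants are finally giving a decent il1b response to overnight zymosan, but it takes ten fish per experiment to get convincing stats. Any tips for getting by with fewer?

The biggest saving usually comes from making each fish its own control, since baseline il1b varies widely.

1. Split each fish's tissue across all treatments, and analyse paired ΔCt values rather than fold changes.
2. Use three similarly sized explants per condition, balanced across arches, and average them. This cuts sampling noise, though n remains the number of fish.
3. Rinse out blood, rest explants for a few hours and change the medium before dosing, because dissection itself induces il1b.
4. Vortex zymosan before every addition, as it settles quickly.
5. Compare six hours with overnight, since you may be missing the peak.

Then calculate power from your paired differences. If their mean is 1.5 times their standard deviation, six fish gives roughly 80% power.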